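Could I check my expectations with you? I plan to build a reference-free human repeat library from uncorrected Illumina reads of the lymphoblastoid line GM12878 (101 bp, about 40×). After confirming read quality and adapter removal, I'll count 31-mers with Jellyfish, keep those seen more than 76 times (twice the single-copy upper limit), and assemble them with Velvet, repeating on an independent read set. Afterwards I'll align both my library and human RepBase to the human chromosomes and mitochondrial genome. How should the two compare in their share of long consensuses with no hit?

I'd expect your library to have a clearly larger share of long consensuses with no hit than RepBase, and much of that excess should be Epstein-Barr virus. Human RepBase consists largely of curated repeats found in human genomic sequence, so nearly all its long entries should align.

What gives me pause is that your filter selects for abundance, whatever the DNA's origin. GM12878 was immortalised with EBV, and lymphoblastoid lines keep the roughly 170 kb viral genome as episomes, commonly at tens of copies per cell. Is that enough to pass? At 40× with 101 bp reads, a single-copy 31-mer should appear about 40 × 71/101, or 28 times, before allowing for errors. That represents two copies per diploid cell, so each copy contributes roughly 14 counts. About six episomes per cell would clear 76, and twenty would give around 280.

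The virus should also assemble unusually well. Human repeat families contain many diverged copies, which tangle Velvet's graph and break it into short contigs. Episomes are nearly identical and mostly unique internally, so they should give contigs of several kilobases or more. EBV could therefore be a small part of the whole library yet prominent among its longest sequences, with nothing to match in the human chromosomes or mitochondrial genome. Mitochondrial DNA will pass the filter too, but your alignment accounts for it.

Quality and adapter checks won't remove good viral reads, and an independent read set from the same line should reproduce the viral contigs, making them look like convincing new repeats.

I'd add EBV to the alignment targets, along with phiX in case any spike-in remains, and search the remaining unmatched contigs against a broad nucleotide database. Some may be real human satellites missing from your reference. Recalculate the comparison after removing the non-human sequences.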